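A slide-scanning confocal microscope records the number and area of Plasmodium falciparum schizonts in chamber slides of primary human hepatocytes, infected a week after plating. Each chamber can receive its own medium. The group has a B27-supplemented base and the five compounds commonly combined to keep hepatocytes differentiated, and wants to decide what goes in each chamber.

Each chamber reports Y, the parasite's response to the whole medium. For two additives, Y(A+B) = Y(base) + a + b + i, where a and b are their separate effects and i is their interaction. Host markers do not measure Y, and single additives cannot reveal i. That term can cancel every gain: three of the five compounds help individually, yet the full cocktail supports schizonts poorly.

Therefore, test additives singly for count and area. Accept a mixture only if Y(mixture) exceeds both Y(base) and Y(best single ingredient), with donor and sporozoite batch matched.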